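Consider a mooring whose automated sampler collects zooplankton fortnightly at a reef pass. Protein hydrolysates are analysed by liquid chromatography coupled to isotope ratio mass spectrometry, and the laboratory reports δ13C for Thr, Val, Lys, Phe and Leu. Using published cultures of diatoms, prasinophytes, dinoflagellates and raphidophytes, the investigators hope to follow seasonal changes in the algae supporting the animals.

Obtain Ile as well, or demonstrate on the cultures that these five suffice, before assigning sources. The reason follows from how the values arise.

An alga's value for amino acid j is approximately δ(j) = b + f(j), where b is its carbon baseline and f is its group's biosynthetic offset. Animals inherit essential amino acids with little isotopic change. Subtracting the sample's mean over panel P cancels b:

c(j) = f(j) − mean of f over P.

If two groups' offsets differ by d(j), their centred patterns therefore differ by d(j) − mean of d over P. When d is nearly uniform except at one amino acid, omitting that measurement leaves almost nothing to discriminate, whatever the instrument.

Ile supplies the critical difference between diatoms and prasinophytes, while all four groups remain separable without Lys. A seasonal switch between that pair could thus pass unseen.

This rests on one library, so fit discriminant models with and without Ile, recentring each, and compare cross-validated errors for the pair. If it merges, report one pooled source until Ile is available.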